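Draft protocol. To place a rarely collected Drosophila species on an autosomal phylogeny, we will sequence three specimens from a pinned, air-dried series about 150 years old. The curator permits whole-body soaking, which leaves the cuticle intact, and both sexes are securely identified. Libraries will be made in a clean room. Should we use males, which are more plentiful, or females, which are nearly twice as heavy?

Comments. Losing valuable vouchers is the obvious concern, but the soak preserves their cuticle. More consequential is the choice between body sizes in material left to dry naturally. Water takes longer to leave a thick body, possibly prolonging decomposition. Picking females for their extra tissue could therefore spend all three extractions on the most degraded DNA and leave gaps throughout the alignment.

In tiny dried flies, condition seems to matter more than quantity. Females can account for most weak libraries, and a 1 mg male can be ample after a century or two. Findings from other labs are inconsistent, so verify this in your series.

1. Choose males, and process one first.
2. Soak it in lysis buffer with proteinase K for two hours at 56°C without shaking.
3. Sequence shallowly, checking mapped fraction, duplication and insert length, which should be near 50 bp.
4. If it looks capable of 10× depth and 80% breadth, take two more males. Otherwise, compare one of each sex.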